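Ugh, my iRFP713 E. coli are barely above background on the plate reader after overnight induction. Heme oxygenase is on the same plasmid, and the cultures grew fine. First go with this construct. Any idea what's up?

My first bet is too little biliverdin, which can happen even with the oxygenase gene present, but rule out the reader first. Spin down a few millilitres beside an uninduced control and look at the pellets.

A green pellet points to detection. Use about 680 nm excitation and 720 nm emission, with non-overlapping bandwidths, and raise the gain on cells resuspended in PBS. Many readers are insensitive out there, so try a gel imager's 700 nm channel too.

If the pellet is beige, add about 25 µM biliverdin to cleared lysate and read it after an hour against a biliverdin-only blank. A jump means the chromophore was limiting. Check whether the oxygenase has its own promoter and needs a second inducer. Next time, add 0.5 mM 5-aminolevulinic acid and grow at 18 to 25 °C in a flask no more than a fifth full, since making biliverdin takes oxygen. Also try tenfold less iRFP inducer beside your usual amount, as strong expression may outrun the biliverdin supply and leave most of the protein empty.

If biliverdin does nothing, run total and soluble fractions on a gel. An insoluble band calls for cooler, weaker induction. With no band, check that the strain suits the promoter (T7 needs a DE3 host, and arabinose works best in a non-metabolizing strain such as TOP10), then sequence the plasmid.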